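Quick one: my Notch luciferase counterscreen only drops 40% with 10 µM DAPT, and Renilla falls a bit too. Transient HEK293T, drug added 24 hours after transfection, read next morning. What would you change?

Add the DAPT earlier, at transfection or at the medium change 4 to 6 hours later. By 24 hours, the cells have already made cleaved Notch and luciferase, and DAPT removes neither. Read about 24 hours after dosing, keeping your current schedule alongside for comparison.

If inhibition is still below about 80 to 90%, try these in order:

1. Reduce the Notch plasmid, testing 1, 5 and 20 ng per well in a 96-well plate with total DNA held constant, because overexpression can saturate the reporter. Confirm that it encodes membrane-tethered NotchΔE, since NICD bypasses γ-secretase.
2. Include reporter without Notch. If DAPT already reaches that floor, inhibition is complete and you need less background, for example from a Gal4-based reporter.
3. Titrate fresh DAPT from 1 nM to 10 µM. Your current dose should be ample, so greater inhibition would implicate the old stock.

The Renilla dip may reflect mild toxicity or a promoter effect, and it makes normalized inhibition look smaller. Match DMSO at 0.1%, inspect both raw signals, and check viability if Renilla falls more than about 20%.

If you must dose late, use inducible NotchΔE and add the drug at induction.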